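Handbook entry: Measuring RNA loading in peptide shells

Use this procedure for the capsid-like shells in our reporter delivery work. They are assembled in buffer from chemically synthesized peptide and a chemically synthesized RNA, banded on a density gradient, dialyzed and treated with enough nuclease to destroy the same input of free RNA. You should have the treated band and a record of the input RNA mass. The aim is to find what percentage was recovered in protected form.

1. Count the surviving RNA as protected by the peptide assemblies. Shells purified from cells need a matching fraction from shell-free cells, because cellular complexes can band alongside them and shield RNA. These ingredients are wholly synthetic, so that control is unnecessary.
2. Inactivate the nuclease and extract the band, so that released RNA stays intact.
3. Measure RNA with a fluorescent dye against standards of the same RNA, since dye response varies between RNAs.
4. Report 100 × recovered mass ÷ input mass, which allows batches to be compared.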